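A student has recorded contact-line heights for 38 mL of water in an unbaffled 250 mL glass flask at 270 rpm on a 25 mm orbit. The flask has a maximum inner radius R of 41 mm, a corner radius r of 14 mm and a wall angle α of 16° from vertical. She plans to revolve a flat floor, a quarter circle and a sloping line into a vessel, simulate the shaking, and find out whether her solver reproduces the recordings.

**1. What would a quick run of this plan get wrong?**

It could place the water correctly around the flask yet put the crest and tail a centimetre or more too low, with a false shoulder about 14 mm up. There her quarter circle meets the line at a 16° kink, which probably disrupts the passing flow. She might wrongly blame the solver.

**2. How should she draw the profile?**

She should carry the arc through 90° + α = 106°, so that the line leaves it tangentially. The join is then at height r(1 + sin α) = 17.9 mm and radius R − r(1 − cos α) = 40.5 mm. This should remove most of the error, leaving the crest no more than about 3 mm short.

**3. The wall moves by under a millimetre, so would refining the wetting be more useful?**

No. Judging by displacement is static reasoning, which greatly understates what an edge does to moving water. Contact angle, surface tension and the unresolved film have little influence here. Because the kink's effect is poorly mapped across conditions, she can find its size by running both profiles with everything else fixed.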